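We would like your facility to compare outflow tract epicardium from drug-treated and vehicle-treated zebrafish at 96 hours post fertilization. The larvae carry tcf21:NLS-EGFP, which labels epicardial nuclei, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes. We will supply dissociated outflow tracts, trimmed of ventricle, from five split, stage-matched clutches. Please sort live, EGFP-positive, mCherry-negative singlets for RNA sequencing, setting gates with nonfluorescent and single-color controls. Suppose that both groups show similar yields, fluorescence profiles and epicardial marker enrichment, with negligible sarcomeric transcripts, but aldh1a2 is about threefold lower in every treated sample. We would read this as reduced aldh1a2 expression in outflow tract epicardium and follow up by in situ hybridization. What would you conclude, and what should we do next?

A threefold drop in all five split clutches is unlikely to be noise, so what I need to decide is whether the sort compares the same cells in both groups.

The mCherry exclusion is my first suspect. Epicardial cells can carry fragments of neighbouring cardiomyocyte membrane, and a drug that changed adhesion could push a subset out of the gate. But the ventricle has been trimmed away, and yields and fluorescence profiles match. Selective loss large enough to explain this difference should have left some trace there, so I can let that go.

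Could other cells be diluting the signal? I know that tcf21 is also expressed in pharyngeal mesoderm derivatives, and that EGFP can persist after the promoter turns off. Yet dilution alone would require roughly two thirds of the treated RNA to come from cells lacking aldh1a2. That would pull down the other epicardial markers, which are equally enriched. Negligible sarcomeric transcripts also argue against cardiac or head muscle contamination.

Developmental delay seems a poor explanation given stage matching and otherwise similar epicardium. Dissociation can alter transcription, but both groups undergo it, and nothing here suggests that they respond differently.

That leaves the possibility that fewer epicardial cells express aldh1a2, as opposed to each cell expressing less. Bulk sequencing cannot separate these, but either is reduced expression in the tissue, which is all that is being claimed. The proposed in situ hybridization should show the distribution, and it bypasses both dissociation and sorting. Whether retinoic acid signalling falls, or the drug acts directly on these cells, is a separate question that this reading does not depend on.

I am fairly confident, then, that treatment reduces aldh1a2 transcript abundance in outflow tract epicardium at 96 hours. I would keep the sort as specified and go straight to the planned in situ hybridization on treated and vehicle siblings, expecting weaker or less extensive signal over the treated outflow tract.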